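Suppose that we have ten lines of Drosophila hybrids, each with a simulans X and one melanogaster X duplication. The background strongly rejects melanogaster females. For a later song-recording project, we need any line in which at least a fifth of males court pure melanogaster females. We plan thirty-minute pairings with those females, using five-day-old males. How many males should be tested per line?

The calculation depends on what a zero means. A response already at its maximum can stay there while its cause weakens considerably. Here a duplication might shift preference yet leave refusal intact, probably because other deterrent cues remain. A search for preference genes would therefore need F1 females compared with simulans females.

This project, however, needs males that actually court melanogaster females. A line with a concealed shift would supply no more song than an unchanged one, so discarding it is correct.

Keep the planned females. If a line's true courtship rate is one fifth, the chance that none of n males courts is 0.8 raised to the power n, which falls below 1% at 21. Test 21 males per line, drop lines with no courtship, and retest the others to estimate their rates.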